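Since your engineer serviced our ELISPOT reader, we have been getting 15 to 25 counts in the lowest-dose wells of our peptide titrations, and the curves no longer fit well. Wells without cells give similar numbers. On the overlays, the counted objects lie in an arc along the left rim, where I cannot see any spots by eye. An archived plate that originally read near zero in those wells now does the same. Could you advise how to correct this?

The most likely cause is that the counting area is no longer centred on the well after the service, so the reader is counting the left rim. Your archived plate points to the instrument rather than your assay.

Please save a copy of your settings, then check the following in order:

- Inspect the counting circle in the four corner wells and one central well. If it is offset, confirm the plate type and that the plate is fully seated, then repeat the well alignment. An offset that changes across the plate suggests the stage needs recalibrating.
- If the circle is centred but touches the wall, the zoom or diameter may have changed. Restore your previous settings or reduce the diameter slightly.
- If it is correctly placed but the left edge is shadowed, the lighting needs recalibrating by an engineer.

Avoid raising the size or intensity thresholds, which would discard real spots, or subtracting the artefact, which varies between wells.

To confirm the correction, reread the archived plate. Blanks should return to near zero and positive wells to about their original counts. Then reread all plates scanned since the service with identical settings and refit the curves. The assays should not need repeating.

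If the arc persists, send us the serial number and before-and-after overlays so we can arrange a return visit.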